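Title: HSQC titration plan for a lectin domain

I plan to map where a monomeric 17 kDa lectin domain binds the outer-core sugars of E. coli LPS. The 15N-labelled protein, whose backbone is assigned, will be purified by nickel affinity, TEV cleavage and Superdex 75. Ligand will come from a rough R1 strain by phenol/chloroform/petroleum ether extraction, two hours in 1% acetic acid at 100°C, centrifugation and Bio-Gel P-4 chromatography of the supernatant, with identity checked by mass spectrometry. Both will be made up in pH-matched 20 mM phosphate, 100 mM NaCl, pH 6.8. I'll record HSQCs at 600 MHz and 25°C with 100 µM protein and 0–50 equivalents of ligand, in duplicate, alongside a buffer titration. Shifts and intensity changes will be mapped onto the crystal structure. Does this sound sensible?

What the lectin meets in the tube depends on what happens to the LPS beforehand, so I'll trace that first. Intact rough LPS would form large aggregates, and a protein binding them would tumble slowly and lose signal almost everywhere. Here, though, hot acetic acid cleaves the labile Kdo linkage to lipid A. The lipid precipitates and is spun out, and the P-4 column separates the soluble core from small fragments. The lectin should therefore meet a free oligosaccharide of roughly 2 kDa and form a complex small enough for sharp spectra.

Does the outer core survive those two hours? Its hexose linkages are much more resistant to mild acid than the Kdo linkage, so I expect it to. The reducing-end Kdo may rearrange and phosphate substitution may vary, but those changes lie in the inner core, and mass spectrometry should reveal them. An R1 strain also supplies a complete outer core without O-antigen.

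During the titration, the protein sees up to 5 mM ligand. For an illustrative dissociation constant of 1 mM, that gives roughly 80 percent occupancy, and even somewhat weaker binding should produce a mappable patch. Acidic sugar could shift peaks by changing the pH, but both solutions are buffered and pH-matched. The 100 mM salt should temper nonspecific attraction to core phosphates, while the buffer titration covers dilution and time spent at 25°C.

I also wonder about cross-linking, but a monomeric domain and a small free sugar offer little opportunity for it. Intermediate exchange could erase some peaks, which the intensity analysis would capture. Phosphate would be awkward for a calcium-dependent lectin, but nothing stated suggests that requirement. Some shifts may be indirect, and mapping them onto the structure will help distinguish a contiguous site from scattered responses.

I would go ahead as planned. I am fairly confident that the risks of aggregation or a damaged epitope are low, because the preparation removes the lipid while preserving the sugars of interest.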